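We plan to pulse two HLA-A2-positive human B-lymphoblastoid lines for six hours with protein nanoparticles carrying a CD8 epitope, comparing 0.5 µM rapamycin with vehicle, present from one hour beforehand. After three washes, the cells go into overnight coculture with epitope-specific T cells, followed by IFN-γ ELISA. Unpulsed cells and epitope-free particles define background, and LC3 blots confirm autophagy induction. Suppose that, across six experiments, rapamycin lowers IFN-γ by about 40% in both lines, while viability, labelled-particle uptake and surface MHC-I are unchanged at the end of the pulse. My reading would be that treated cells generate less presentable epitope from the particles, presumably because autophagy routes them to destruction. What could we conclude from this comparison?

I am using IFN-γ as a measure of epitope supply, so I need to know what else could lower it. Unchanged viability and uptake argue against dead cells or fewer internalized particles. Unchanged MHC-I excludes a general loss at the end of the pulse, but says little about one rare peptide complex. LC3 blots can support autophagy induction without showing where the particles go.

Rapamycin also slows translation and growth, which could alter costimulation or presenter numbers overnight. More directly, it suppresses T cells. Do three washes keep it away from them? They remove free drug, but rapamycin is lipophilic and binds abundant intracellular FKBP12, so the cells themselves could carry it over. If 100,000 cells of about a picolitre each retained 1 to 10 µM, they would bring enough for 0.5 to 5 nM in a 200 µL well. Those figures are illustrative, and release would be partial, but rapamycin acts at around a nanomolar or below. IFN-γ secretion may be less sensitive than proliferation, yet I cannot exclude a 40% drop by this route.

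Would anything planned reveal that? Unpulsed cells and epitope-free particles give essentially no response to suppress. Carryover would also reproduce across both lines and all six experiments.

I therefore need a stimulus that bypasses processing while keeping the same drug exposure. Identically treated and washed cells loaded with the minimal peptide would provide it, as long as I titrate the peptide, since saturation could hide suppression. A similar drop at matched response levels would point to carryover or generally poorer stimulation. Overlapping peptide curves alongside a reduced particle response would support reduced epitope supply, although attributing that to autophagy would still require showing that the effect depends on it.

For now, I can conclude only that rapamycin pretreatment lowers IFN-γ output from this coculture. I would run the peptide titration on rapamycin- and vehicle-treated cells before claiming that they generate less epitope.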